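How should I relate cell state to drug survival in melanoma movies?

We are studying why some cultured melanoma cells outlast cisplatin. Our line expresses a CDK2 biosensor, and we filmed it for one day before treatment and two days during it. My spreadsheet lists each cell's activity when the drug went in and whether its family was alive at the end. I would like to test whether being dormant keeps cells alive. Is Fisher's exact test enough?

Each row in your spreadsheet comes from a cell that met the drug, responded, and then lived or died. That response can include leaving the cycle. Your "active" rows may therefore mix cells that kept cycling with cells that went dormant and were sheltered. If half switched and did as well as the initially dormant cells, the apparent benefit would be halved. Fisher's test cannot undo that mixing.

Go back and extract biosensor traces for the treatment period, daughters included. Make three categories: dormant from the outset, newly dormant with or without a division, and active throughout. Give their frequencies and separate Kaplan–Meier curves, keeping your current table as a test of prediction.

Don't count a dying cell's final signal drop as dormancy. Also redo the comparison from a set time after most switching, using only cells alive then, since quick deaths otherwise pile up under "active."

Evidence from nontransformed cells may not transfer to melanoma. Check how often yours switch, and whether deleting p21 actually prevents dormancy. If so, compare knockout and parental survival with and without cisplatin.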